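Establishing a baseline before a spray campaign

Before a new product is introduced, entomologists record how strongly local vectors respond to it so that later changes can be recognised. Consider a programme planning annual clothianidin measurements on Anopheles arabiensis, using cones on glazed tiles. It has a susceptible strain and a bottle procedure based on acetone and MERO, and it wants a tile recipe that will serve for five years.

Choose the MERO level first and never vary it, because it affects clothianidin far more strongly on tiles than in bottles. Try 2000 ppm, with adjuvant-only controls to establish tolerance. Next, calibrate the susceptible strain across about five orders of magnitude, descending fivefold from 500 mg/m². Simple conversion by area suits insecticides in plain acetone, but MERO-dependent compounds can need some 10 to 200 times more on tiles, so a copied recipe would suggest resistance before spraying began. That range is thinly supported, so check it against standard bottles.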